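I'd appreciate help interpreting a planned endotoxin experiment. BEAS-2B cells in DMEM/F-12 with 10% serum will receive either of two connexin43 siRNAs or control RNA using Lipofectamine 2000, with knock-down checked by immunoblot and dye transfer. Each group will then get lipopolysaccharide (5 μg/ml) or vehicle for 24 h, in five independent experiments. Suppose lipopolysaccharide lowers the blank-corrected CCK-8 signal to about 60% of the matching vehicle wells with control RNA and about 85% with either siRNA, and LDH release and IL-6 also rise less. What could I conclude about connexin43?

I'll follow the CCK-8 signal from its source. Cells make reducing equivalents, these convert the tetrazolium to a soluble formazan, and the colour stays in the well to be read. The number therefore reflects both how many cells remain and how active each is.

Could knock-down alter growth and so imitate protection? Dividing by each group's own vehicle wells removes a simple baseline difference. It would not fully remove a difference in growth rate, because if lipopolysaccharide only arrested division, slower-growing cells would have less to lose. But shrinking a 40% deficit to 15% that way would need growth over the 24 hours to fall by roughly two thirds, which should be obvious in the raw vehicle readings. Growth arrest alone also would not explain the rise in LDH.

So I follow LDH next. It leaves through damaged membranes, being far too large for connexin channels, and joins a background from serum that medium blanks remove. IL-6 reaches the medium separately, by secretion. Both could rise less simply because knock-down wells held fewer cells, but that would again show in the vehicle readings, and it would not by itself improve the fraction of CCK-8 signal retained. Agreement among the three makes a shared measurement artefact unlikely.

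Could the transfection be responsible? The control receives the same lipid, and two different sequences are unlikely to share a protective off-target effect, particularly with loss of protein and coupling confirmed.

I would conclude that connexin43 contributes to lipopolysaccharide-induced injury and IL-6 release in BEAS-2B cells under these conditions. Knocking it down gives partial protection, cutting the loss of metabolic viability signal from about 40% to 15%, or by roughly 60%. I could not yet assign that effect specifically to gap junctions, since knock-down also reduces hemichannels and the protein's channel-independent functions.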